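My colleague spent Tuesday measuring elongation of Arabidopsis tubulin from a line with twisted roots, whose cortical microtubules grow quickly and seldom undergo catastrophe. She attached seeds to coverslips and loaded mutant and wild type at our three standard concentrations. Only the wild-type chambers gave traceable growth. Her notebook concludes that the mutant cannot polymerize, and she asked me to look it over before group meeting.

Her conclusion is premature. The cellular behavior points toward enhanced assembly, and standard concentrations might send this protein into free polymer or aggregates. She should run the mutant alone through dilutions reaching well under the wild-type minimum. If the usable ranges prove separate, she should compare the slopes of their rate-versus-concentration lines.

Only if no dilution works should she try a half-and-half blend with wild type, an option with little evidence behind it. She would compare it with pure wild type at matching totals, after confirming that half each total supports no wild-type growth.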